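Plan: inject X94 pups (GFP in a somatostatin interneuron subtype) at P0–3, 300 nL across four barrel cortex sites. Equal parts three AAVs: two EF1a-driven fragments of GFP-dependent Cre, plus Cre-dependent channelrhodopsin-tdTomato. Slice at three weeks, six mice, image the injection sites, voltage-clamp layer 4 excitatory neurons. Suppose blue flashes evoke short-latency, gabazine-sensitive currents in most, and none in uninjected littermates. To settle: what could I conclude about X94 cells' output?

The attribution to X94 cells depends on GFP being the only route to active Cre. Your viruses will enter many cell types, and EF1a will produce both fragments in GFP-negative neurons for three weeks. Occasional assembly without GFP, or background recombination of the opsin vector, can give lasting channelrhodopsin expression. X94 cells are roughly one or two percent of local neurons, so leak in just a few percent of the rest would match or outnumber them. That is quite plausible with concentrated neonatal injections.

Light then recruits everything expressing enough opsin. Stray parvalbumin cells would inhibit layer 4 directly, while stray excitatory cells would drive fast-spiking interneurons, adding only a few milliseconds. Gabazine blocks both routes, and uninjected littermates, having no opsin, test neither.

You could therefore conclude that virally labelled neurons evoke GABA-A inhibition in layer 4, but you couldn't yet assign its size or prevalence to X94 cells. They probably contribute, but I expect your images to show tdTomato in GFP-negative neurons too, including excitatory ones. Count the overlap after GFP immunostaining, and inject GFP-negative littermates with the same mixture. Record with NBQX and APV to remove disynaptic inhibition, or use TTX plus 4-AP. If the stray cells are essentially all excitatory, and currents persist under blockade in X94 mice but are absent in injected GFP-negative mice, you can claim direct X94 inhibition. If other interneurons are labelled, lower the titres or use paired recordings from GFP-positive cells.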